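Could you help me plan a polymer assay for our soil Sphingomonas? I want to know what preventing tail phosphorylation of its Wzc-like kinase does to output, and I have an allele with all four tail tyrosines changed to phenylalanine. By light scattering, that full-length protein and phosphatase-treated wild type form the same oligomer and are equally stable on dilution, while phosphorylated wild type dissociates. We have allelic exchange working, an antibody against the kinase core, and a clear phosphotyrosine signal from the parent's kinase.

Go ahead with the phenylalanine allele. Such mutants mislead when the tyrosine hydroxyls help hold subunits together, because removing them can loosen the oligomer just as phosphorylation does. Your substituted protein assembles as stably as the unphosphorylated one, so it is a reasonable stand-in for that state.

1. Exchange the allele into the native locus without leaving a marker, so that neighboring genes keep their normal expression. Sequence the region and keep independent isolates.

2. Restore the wild-type allele in one isolate. This will tell you whether any phenotype belongs to the substitutions or to an accidental change elsewhere.

3. Grow the parent, mutant and restored strain side by side, with at least three independent cultures each. Record growth and harvest at the same stage.

4. Remove the cells, diluting viscous cultures first. Precipitate the released polymer with three volumes of cold ethanol, redissolve it and dialyze away small sugars. If your polymer clings to cells, recover that fraction too.

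5. Measure carbohydrate by the phenol-sulfuric acid assay against a glucose curve. Subtract a medium blank processed the same way, divide by cell protein, and report each strain relative to the parent with its uncertainty. Colony appearance alone can hide an increase.

6. Blot the same cultures for the kinase core and for phosphotyrosine. The mutant protein should be present and should have lost the parent's tail signal. Take any large change in abundance into account when interpreting yield.

If abundance is comparable and the restored strain behaves like the parent, read the result in the usual way. Less polymer from the mutant indicates that tail phosphorylation supports production, and more indicates that it restrains production. An unchanged yield means that you detected no effect under these growth conditions.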